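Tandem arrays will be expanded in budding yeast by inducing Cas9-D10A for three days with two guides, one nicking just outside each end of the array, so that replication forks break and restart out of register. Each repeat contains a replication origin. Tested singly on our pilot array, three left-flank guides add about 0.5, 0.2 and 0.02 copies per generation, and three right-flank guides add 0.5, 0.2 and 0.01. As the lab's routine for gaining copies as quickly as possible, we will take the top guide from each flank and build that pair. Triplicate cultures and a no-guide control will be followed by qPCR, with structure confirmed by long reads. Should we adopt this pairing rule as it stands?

Let's start with a fork leaving an origin inside the array. It runs outward, meets the nick and breaks. The broken end is resected back into the repeats, invades the sister chromatid out of register and copies outward again. So each single-guide rate was earned with a sister that Cas9 had left intact at the other flank.

Now add the second guide. Because the origins are internal, forks head for both nicks in the same S phase. If the nicks are on the same strand, one sister can be cut at both ends, releasing the array as a fragment that could reintegrate, circularise or be lost. If they're on opposite strands, each sister can break at one end, so each has a broken partner as its template. That seems the likelier case for your winners, since a nick in the leading-strand template should favour one-ended breaks, and those templates are opposite strands for diverging forks.

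Could those two ends still give a gain? They could rescue each other, but they could also anneal through the repeats, leaving one chromosome, longer or shorter, where there should have been two. Cells that arrest or die would then be overtaken by cells that nick less.

Perhaps simultaneous breaks are too rare to matter? At half a copy per generation, we can't assume so, and choosing the strongest guides probably maximises the overlap. A weaker partner, or none, might do better.

Would your checks tell us? Long reads should help distinguish chromosomal gains from circles, but a pair performing worse than either guide alone could still beat the no-guide control and give perfectly good arrays.

So I wouldn't adopt the rule yet. Run the four pairings of the 0.5 and 0.2 guides alongside the two best single guides, and make the routine whichever adds the most chromosomal copies over the three days.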